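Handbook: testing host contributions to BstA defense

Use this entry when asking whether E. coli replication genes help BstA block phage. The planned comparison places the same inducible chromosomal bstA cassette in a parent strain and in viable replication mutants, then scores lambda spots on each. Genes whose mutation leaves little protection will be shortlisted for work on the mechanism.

1. Measure liquid multiplication alongside every spot test. Induced BstA in E. coli commonly looks weaker on plates, so an apparently unprotected mutant may retain substantial defense.
2. Give each background its own mock-induced control, because replication mutations can affect lambda directly. Check that induction alone does not slow growth.
3. Grow three independent cultures to OD600 0.4 in LB. Supplement infections and lawns with 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 to support adsorption.
4. Induce for 15 minutes at 37°C. Infect 0.2 mL at a final 100–1000 PFU/mL, which leaves room for multiplication, and shake at 37°C for 2–4 hours.
5. Stop with 20 μL of chloroform, vortex and centrifuge. Titer on a susceptible host lacking BstA so that defense cannot distort the count.
6. Divide final by input titer, then divide the mock-induced value by the induced value to obtain protection. Adjust dose or duration if control phage barely rises or saturates, since either hides differences.
7. Report both assays, and shortlist first the genes whose mutants lose protection relative to the parent in both.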